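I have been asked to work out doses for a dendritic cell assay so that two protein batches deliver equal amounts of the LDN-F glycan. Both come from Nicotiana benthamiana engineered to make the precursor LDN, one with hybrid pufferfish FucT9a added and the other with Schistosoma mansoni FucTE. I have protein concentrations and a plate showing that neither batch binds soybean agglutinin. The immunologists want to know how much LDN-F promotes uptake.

An antenna without GalNAc is as invisible to this lectin as one whose GalNAc is masked by fucose. Equal protein therefore need not mean equal LDN-F. I expect mostly LDN-F from FucTE, but FucT9a tends to give less, along with substantial fucosylated terminal GlcNAc and some truncated glycans. That expectation rests on semiquantitative evidence from one carrier in one host, so I need to measure our batches.

First I will run an anti-LDN-F blot, including protein made without added fucosyltransferase. Weak staining would point toward side products. Strong staining will not give me a dose, because even minor motifs can stain clearly.

The deciding step is mass spectrometry. I will release glycans with PNGase A, label them with anthranilic acid, and record negative-mode spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Unfucosylated antennae come off. LDN-F and fucosylated GlcNAc both stay, separated by the 203 Da of GalNAc.

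My assignments must include the core:

m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses.

With core xylose and fucose, that puts fucosylated GlcNAc at 1657 and single LDN-F at 1860. Anything at 1714 could be LDN, two terminal GlcNAcs, or LDN-F without core fucose, and only the last should resist digestion.

For each product, I will divide its peak intensity by total glycan intensity after digestion. Before trusting those shares, I will confirm that the control digested completely and that the batches rank as they do on the blot.

Then I can match doses approximately. I will list fucosylated GlcNAc separately and warn the immunologists that it could also engage fucose-recognizing receptors, so even matched LDN-F doses might give different uptake. If I cannot get spectra, they will receive a qualitative description with no dosing ratio.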